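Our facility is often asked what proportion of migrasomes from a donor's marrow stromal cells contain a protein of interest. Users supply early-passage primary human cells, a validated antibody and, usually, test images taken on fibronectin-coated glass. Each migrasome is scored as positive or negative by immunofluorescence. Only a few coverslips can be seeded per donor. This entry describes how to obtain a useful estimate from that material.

1. Coat the glass with poly-L-lysine at 5 µg/cm², since the estimate depends on having enough migrasomes to score. Multiply the wetted area in cm² by 5 and divide by the volume in mL to get µg/mL. The customary fibronectin favours crawling, but these cells also produce migrasomes at rest as their margins recede. Poly-L-lysine generally leaves more per cell, probably by securing the fibres.
2. Include fibronectin at the same density. The yield advantage is not firmly established, and cargo might vary with the surface, so compare both counts and positive fractions.
3. Space cells widely and fix with paraformaldehyde at around 24 hours, to keep networks distinct and limit detachment.
4. Combine the antibody with fluorescent wheat germ agglutinin, so that negative migrasomes are visible too. Validate a subset with TSPAN4.
5. Scan right around each cell, because fibres can radiate in all directions.
6. Divide positive migrasomes by all those scored, and state the coating. Base claims about physiological matrix on the fibronectin samples, since poly-L-lysine is artificial.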